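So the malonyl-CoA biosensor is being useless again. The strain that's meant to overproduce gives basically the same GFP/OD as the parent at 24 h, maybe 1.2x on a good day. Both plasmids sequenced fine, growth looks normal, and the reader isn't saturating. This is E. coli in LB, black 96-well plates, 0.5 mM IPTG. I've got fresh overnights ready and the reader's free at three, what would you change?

I'd switch to defined medium and read a time course today. Malonyl-CoA differences are usually clearest during growth, and by 24 h in LB the cells have long run out of usable carbon while stable GFP has accumulated in both strains.

1. Wash the overnights and dilute to OD 0.05 in M9 with 0.4% glucose, 0.1% casamino acids, thiamine and both antibiotics. Use glycerol if your promoter is glucose repressed. Run 150 µL triplicates in clear-bottom plates, shaking, and read every 10 minutes overnight.
2. Titrate IPTG at 0, 10, 25, 100 and 500 µM, added around OD 0.2. If it drives acetyl-CoA carboxylase, heavy expression can be counterproductive. If it drives FapR, excess repressor can flatten the response.
3. Add cerulenin to both strains at roughly 0, 5, 20 and 50 µM at one intermediate IPTG level, with matched solvent. It raises malonyl-CoA by blocking fatty acid synthesis, so it is your best test of whether the sensor or the strain is at fault.
4. Include medium blanks and cells without GFP, since background, especially in LB, compresses fold changes. Keep a few wells under your old conditions, and compare strains at matched OD.

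If cerulenin lights up the parent but the overproducer stays flat without it, the sensor works and the strain probably isn't accumulating much. Check enzyme expression, and remember that any downstream pathway can drain the pool despite higher flux. If everything is bright regardless, the sensor is leaky or already fully switched on, which can happen well below reader saturation, so it needs more repressor. If everything is dim, suspect too much repressor or weak reporter expression.

No cerulenin to hand? Run the rest at three anyway. If that is still ambiguous, measure malonyl-CoA by LC-MS in rapidly quenched mid-log cells before rebuilding anything.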